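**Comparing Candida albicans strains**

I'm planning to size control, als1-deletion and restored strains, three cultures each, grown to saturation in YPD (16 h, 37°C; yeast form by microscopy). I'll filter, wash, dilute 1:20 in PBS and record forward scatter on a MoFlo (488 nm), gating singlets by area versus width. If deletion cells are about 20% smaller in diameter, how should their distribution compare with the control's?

Forward scatter depends on refractive index and internal structure as well as size, so it is worth asking whether losing a wall protein could obscure the change. A 20% reduction in diameter means about 36% less cross-sectional area and roughly half the volume. For yeast several micrometres across, measured at 488 nm, that should reduce scatter substantially. To cancel it, the deletion would need to cause a considerable change in the optical properties of the whole cell. Losing one surface adhesin is unlikely to do that when all strains share the same medium, growth phase and yeast morphology. Optical differences could alter the size of the shift, but are unlikely to erase or reverse it.

Aggregation is the other relevant concern, because Als1 promotes adhesion and a stickier control could look larger through doublets. Filtering, dilution and area-versus-width gating should remove most of these, and saturated cultures have relatively few budding cells. Some attached pairs may survive, but they would mainly add a right-hand tail and would have to be common to move the main peak much. Just check that your threshold and singlet gate do not exclude the smallest deletion cells.

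I expect the deletion strain's distribution to be clearly shifted towards lower forward scatter, with a lower median and mode, while still overlapping the control's. The restored strain should return towards the control if ALS1 expression is adequately restored. If scatter approximately follows cross-sectional area, a rough estimate for the deletion median is 60–70% of the control's on a linear scale. The exact ratio depends on the MoFlo's collection optics, so use microscopy if you want to report the difference in micrometres.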